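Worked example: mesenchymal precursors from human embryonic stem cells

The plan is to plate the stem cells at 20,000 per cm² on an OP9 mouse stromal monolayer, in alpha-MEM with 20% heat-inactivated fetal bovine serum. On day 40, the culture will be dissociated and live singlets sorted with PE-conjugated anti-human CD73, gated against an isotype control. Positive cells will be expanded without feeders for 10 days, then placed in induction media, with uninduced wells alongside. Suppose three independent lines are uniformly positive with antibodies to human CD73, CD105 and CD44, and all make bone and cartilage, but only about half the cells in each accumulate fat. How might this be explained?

The most likely explanation is that the sorted cells are human mesenchymal precursors that vary in their ability or readiness to make fat. Partial adipogenesis is ordinary for such cultures and is compatible with uniform surface markers.

Because the cells spent 40 days on OP9, it is natural to wonder whether some are mouse feeders. OP9 cells can proliferate and readily form fat, so carryover could in principle supply the lipid-filled cells. To account for half the culture, though, they would have to pass a singlet sort for human CD73 and then expand into a large population. That population would appear as a negative peak with antibodies specific for the human markers. Instead, all three lines are uniformly positive for three such markers. A few stray feeders could be present, but they cannot explain a response in half the cells.

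CD73, CD105 and CD44 identify a broad stromal phenotype and do not measure the potential of an individual cell. A bulk sort collects many founders at different stages of commitment, some able to make all three tissues and others biased towards bone or cartilage. Even within a clone, cells differ in whether they raise PPARγ and C/EBPα enough to commit to fat. Local density, cell cycle state and the length of induction all affect that decision, and precursors derived from embryonic stem cells often make fat less readily than adult ones do.

Bone and cartilage are also usually scored by the matrix in a whole well or pellet, so a positive result does not mean that every cell responded. Fat droplets are scored cell by cell, which makes an incomplete response much more visible.

With the uninduced wells negative, the result supports reproducible derivation of human mesenchymal populations with bone, cartilage and fat potential, in which about half the cells complete adipogenesis under these conditions.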